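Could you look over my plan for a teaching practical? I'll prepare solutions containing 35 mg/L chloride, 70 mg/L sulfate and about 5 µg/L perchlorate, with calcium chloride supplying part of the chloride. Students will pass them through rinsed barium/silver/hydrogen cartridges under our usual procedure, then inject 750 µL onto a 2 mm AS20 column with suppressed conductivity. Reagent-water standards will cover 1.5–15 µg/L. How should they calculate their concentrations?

Perchlorate can read low when a large injection carries the sample's matrix anions along with it, particularly near 1 µg/L. Results vary among laboratories, which is why untreated drinking water calls for a spike check. Your students, however, will remove those anions before injecting, and cartridge-treated chloride and sulfate solutions give nearly full recovery at 5 µg/L. The practical needs no additional test or correction. Have them fit peak area against standard concentration, calculate each result as (area − intercept) / slope, and report it as it stands.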